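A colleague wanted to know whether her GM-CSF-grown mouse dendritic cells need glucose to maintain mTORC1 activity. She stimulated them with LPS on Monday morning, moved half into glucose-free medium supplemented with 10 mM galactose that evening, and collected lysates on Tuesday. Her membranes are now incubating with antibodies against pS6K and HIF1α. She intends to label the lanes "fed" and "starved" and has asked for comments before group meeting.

The "starved" label would mislead. Galactose lets these cells obtain enough ATP from respiration that AMPK never applies its brake to mTORC1. Persistent pS6K would therefore not demonstrate glucose independence. Nor would missing HIF1α demonstrate inhibition, since it disappears in galactose even with mTORC1 running.

She should repeat the experiment by simply reducing glucose, putting nothing in its place. Following 8 hours of activation, she should wash the cells into 10, 2 or 0 mM glucose with dialysed serum. About 20 hours later, she should check viability and look for weaker pS6K with stronger pACC, which marks AMPK activity.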